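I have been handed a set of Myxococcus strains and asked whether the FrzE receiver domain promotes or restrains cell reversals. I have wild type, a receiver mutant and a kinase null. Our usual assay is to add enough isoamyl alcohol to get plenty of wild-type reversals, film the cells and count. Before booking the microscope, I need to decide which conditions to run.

Our usual dose could give me the wrong sign. A mutant lacking its brake can reverse more than wild type under weak stimulation, yet nearly stop under strong stimulation, probably from excess signal. I would mistake it for the null.

So I will titrate all three strains from zero through the wild-type plateau, sampling closely around half the plateau dose. If the mutant starts high and collapses, I will weaken its pathway by deleting the amplifier FrzZ. Returning reversals would point to too much signal, whereas too little signal predicts no rescue.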